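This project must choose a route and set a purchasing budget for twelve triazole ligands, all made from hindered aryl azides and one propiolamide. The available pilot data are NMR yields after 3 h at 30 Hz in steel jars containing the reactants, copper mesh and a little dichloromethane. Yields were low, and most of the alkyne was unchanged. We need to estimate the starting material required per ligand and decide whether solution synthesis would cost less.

Costing will wait for new yields, because brief runs on mesh alone may understate the attainable yield severalfold and inflate the budget accordingly. Sodium ascorbate can help even though the copper is already metallic, and bulky pairs can keep reacting well past 3 h.

1. We will check each azide's thermal and impact stability and remove residual sodium azide, which forms explosive products with copper or dichloromethane.
2. For representative pairs, we will combine 0.025 mmol alkyne, 1.5 equivalents of azide and acid-rinsed, dried mesh at eight times the alkyne's mass. Dichloromethane will be added at 0.23 µL per milligram of solids, including mesh.
3. Matched jars will receive either one equivalent of sodium ascorbate or none.
4. We will mill at 30 Hz and measure yields against an NMR internal standard at 3, 6 and 8 h, continuing while they rise.
5. Moles of alkyne required will equal target moles divided by the fractional isolated yield under the best conditions. That figure will enter the comparison with solution synthesis.

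Support for this approach is limited to a few substrates at milligram scale, so we will duplicate runs and repeat the time course as batches grow.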